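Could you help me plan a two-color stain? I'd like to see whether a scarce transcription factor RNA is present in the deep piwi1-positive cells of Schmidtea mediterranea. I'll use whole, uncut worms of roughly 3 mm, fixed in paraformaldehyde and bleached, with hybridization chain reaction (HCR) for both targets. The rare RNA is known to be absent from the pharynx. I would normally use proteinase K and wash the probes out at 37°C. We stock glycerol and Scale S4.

Choose 80% glycerol, as HCR labeling in such worms disappears in Scale S4. Your normal routine also costs brightness. For piwi1 in small, bleached S. mediterranea, washing at 23°C gives about a threefold gain, and replacing digestion with the depigmentation solution DEEP-Clear S1 strengthens and evens out the deep stain.

Divide one bleached batch between S1 (30 minutes, 37°C) and proteinase K. Hybridize with 10 nM probes for two hours at 37°C. Wash half of each group at 23°C and half at 37°C, four times for 30 minutes, then amplify overnight. Carry no-probe controls along. Compare single deep planes at identical settings, reading the rare target's background from the pharynx of probed worms.

*"Is the new routine certain to help my rare transcript too?"*

No. The complete recipe does detect scarce RNAs, but the benefit of each separate change is established only for piwi1 and slit1. That is why you are dividing the batch. Take up whichever changes lift your target further above background with the tissue intact, and keep your old step wherever they don't.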